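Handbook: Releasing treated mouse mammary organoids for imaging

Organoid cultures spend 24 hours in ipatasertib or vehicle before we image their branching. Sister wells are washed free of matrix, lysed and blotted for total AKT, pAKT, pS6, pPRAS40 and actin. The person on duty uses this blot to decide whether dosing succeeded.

These bands reflect both protein abundance and phosphorylation, and lengthy ATP-competitive AKT inhibition can change both.

1. Verify loading with actin, because treatment may deplete total AKT.
2. Express each band/actin value relative to vehicle, so that the two effects stay distinguishable.
3. Release evenly loaded cultures with reduced pS6 and pPRAS40, because these reflect pathway output.
4. Accept either diminished or steady total AKT, since insisting on either can waste inhibited cultures.
5. Establish pAKT's expected direction in an organoid pilot, because it usually goes up but sometimes goes down.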